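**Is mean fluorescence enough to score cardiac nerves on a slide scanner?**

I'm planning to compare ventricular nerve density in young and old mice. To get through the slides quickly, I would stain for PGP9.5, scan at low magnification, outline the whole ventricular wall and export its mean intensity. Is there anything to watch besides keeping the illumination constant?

Averaging the wall pools muscle with nerve, just as homogenizing does. Cardiomyocytes produce most of the PGP9.5 (UCHL1) in mouse myocardium, so your mean reflects total UCHL1 staining. Co-stain both ages with troponin T, and compare myocytes against an isotype control at the same exposure. The alternative I'd test first is adding tyrosine hydroxylase to identify sympathetic fibers, masking out the myocytes, and dividing the remaining fiber area by myocardial area in matched regions. Scan at a magnification that resolves fibers, and score those.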